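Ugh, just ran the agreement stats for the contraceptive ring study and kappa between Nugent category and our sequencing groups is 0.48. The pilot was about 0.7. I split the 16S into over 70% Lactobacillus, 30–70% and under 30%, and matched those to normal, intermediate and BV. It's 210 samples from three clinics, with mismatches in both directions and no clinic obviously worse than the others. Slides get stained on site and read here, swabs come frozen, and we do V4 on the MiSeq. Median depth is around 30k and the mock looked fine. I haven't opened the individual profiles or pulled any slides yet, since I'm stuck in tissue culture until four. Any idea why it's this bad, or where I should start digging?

My best bet is the middle category. Nugent 4–6 corresponds poorly to 30–70% Lactobacillus, and a small pilot with more clear-cut samples could easily give a higher kappa.

Start with the three-by-three table, and check that both kappas used the same weighting. If most mismatches involve an intermediate call, little is wrong. Report weighted kappa and BV versus non-BV agreement, without tuning your cutoffs to fit.

If many are normal versus BV, open those profiles. L. iners can resemble Gardnerella on smears, while Bifidobacterium can pass for lactobacilli. Your under 30% group may also hold a few samples dominated by Enterococcus or Staphylococcus, which most often score 0–3, so tabulate those separately before calling them errors. Mismatches clustered by plate suggest swaps, which a good mock doesn't exclude, and clustering by reader or date suggests scoring drift.

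After four, pull the twenty worst slides plus a few concordant ones for blind rereading, and re-extract only those still unexplained.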